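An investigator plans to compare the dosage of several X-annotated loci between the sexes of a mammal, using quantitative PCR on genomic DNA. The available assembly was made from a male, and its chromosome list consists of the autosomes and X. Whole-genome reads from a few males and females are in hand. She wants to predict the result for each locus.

**1. Why is it insufficient to predict either double or equal dosage in females?**

Those options assume the annotation is right. Long stretches of the donor's Y can be built into other chromosomes, so a locus labelled X may have no copies in females.

**2. How should she make her predictions?**

She should normalise each individual's read depth to its autosomes, preserve zero counts, and divide mean female by mean male depth in local windows. A value around two indicates X-specific sequence, amplifying one cycle sooner in females. A value around one suggests pseudoautosomal or autosomal sequence, with matching Ct values. A value below about 0.3 marks candidate Y, which male-specific PCR should confirm. A single-copy Y target ideally gives no specific female product and trails a two-copy reference by one cycle in males.

**3. Would a value of 0.4 rule out Y?**

It would not, because X or repeat reads from females can mismap onto Y sequence. She should leave the locus unassigned, compare it with known Y sequence such as Sry, and test several animals of each sex.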